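The first stage of a process can look perfectly normal while a later one fails. Take cytomegalovirus. An entry inhibitor can leave binding to cells on ice unchanged, yet reduce the particles retained at body temperature. The cold assay possibly sees only loose tethering, and so overstates how much virus gets a lasting grip.

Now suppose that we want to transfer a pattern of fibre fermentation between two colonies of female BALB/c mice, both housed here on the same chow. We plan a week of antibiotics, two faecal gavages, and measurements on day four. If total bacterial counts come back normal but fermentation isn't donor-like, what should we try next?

You might abandon the microbial explanation. But we too have checked only an early requirement, which can be met whether or not the later ones are. Refilling the gut is our cold binding, and establishing the donor community is our lasting grip. We could be rejecting bacteria that never settled.

For BALB/c mice, that is a suspicion. In Jackson C57BL/6 recipients, we know that counts rebound without any transfer, and that Taconic communities take about a week by gavage but about a day by co-housing.

So next, pair each depleted recipient with one untreated donor, keeping gavaged and antibiotics-only groups for comparison. Track donor and native sequence variants on days one and three, then weekly for four weeks, which should separate delay from failure. Do this for each direction you need, because gavage can fail one way and co-housing is untested as a rescue. Remeasure fermentation once composition matches the donors'.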